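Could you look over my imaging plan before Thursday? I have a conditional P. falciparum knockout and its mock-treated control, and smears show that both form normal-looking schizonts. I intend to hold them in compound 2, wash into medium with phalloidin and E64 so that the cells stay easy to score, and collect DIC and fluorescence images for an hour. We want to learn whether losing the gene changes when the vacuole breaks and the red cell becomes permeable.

Make your main movies without E64. The vacuole still breaks and the red cell still porates in its presence, but both can take about twice as long, with more scatter. If your gene acts through an E64 target, the drug could also conceal your phenotype.

1. Give both cultures an equal hold of 4–6 hours in 1 µM compound 2.
2. Wash into E64-free medium with phalloidin at 37°C, and call this time zero.
3. Begin filming at a fixed time within about 4.5 minutes. Let a 30-minute pilot set your final window.
4. Score vacuole rupture as sudden loss of DIC contrast with more distinct, mobile merozoites. If poration is too brief to catch, give host rupture as its upper bound.
5. Record already ruptured cells as "at or before the first frame", and report the fraction that never ruptures.
6. Put E64 in a separate arm to test dependence on cysteine proteases.

Labs disagree on these effects, and masking is the less certain one, so compare knockout minus control in both arms over independent experiments.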